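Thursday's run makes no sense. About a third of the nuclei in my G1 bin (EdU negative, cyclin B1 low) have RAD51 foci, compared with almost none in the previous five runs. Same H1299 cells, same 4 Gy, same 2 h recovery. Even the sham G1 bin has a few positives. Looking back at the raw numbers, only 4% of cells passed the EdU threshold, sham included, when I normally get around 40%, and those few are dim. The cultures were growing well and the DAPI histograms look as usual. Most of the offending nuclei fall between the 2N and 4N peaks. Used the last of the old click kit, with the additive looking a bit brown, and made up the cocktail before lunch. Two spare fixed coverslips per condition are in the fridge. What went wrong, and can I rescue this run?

Your click reaction almost certainly failed, letting S-phase cells fall into the G1 bin. Brown additive indicates oxidised ascorbate, and letting the cocktail stand would have depleted the active copper further. The offending nuclei have S-phase DNA content, where RAD51 foci are expected, even occasionally in shams.

The run is probably recoverable, because the incorporated EdU should still be there. Take one spare sham coverslip, permeabilise it and click with a new kit, or replace the additive with freshly dissolved sodium ascorbate at 10 mM final. Add the ascorbate last, use the cocktail within 15 minutes and incubate for 30 minutes in the dark. If about 40% label brightly, process one spare per condition, then immunostain as usual. You can also try re-clicking the originals if they unmount cleanly.

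If fresh reagents still give dim labelling, suspect the EdU pulse itself, which restaining cannot fix. In that case, re-gate your existing images on a tight 2N DAPI peak plus low cyclin B1. Some early S cells will remain, so treat that as supporting data and repeat the run before pooling it with the other five.

For future runs, freeze the additive in single-use aliquots, discard any that discolour, and check the sham EdU fraction before scoring foci.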